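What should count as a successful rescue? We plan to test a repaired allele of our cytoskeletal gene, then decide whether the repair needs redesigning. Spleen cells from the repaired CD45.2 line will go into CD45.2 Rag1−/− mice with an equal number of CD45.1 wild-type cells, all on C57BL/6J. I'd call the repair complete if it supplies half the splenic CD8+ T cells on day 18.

That threshold could reject a perfect repair. In this very assay, even wild-type CD45.2 CD8+ cells finish severalfold behind CD45.1 cells, for unexplained reasons, although CD4+ T and B cells keep pace.

Set your target with a parallel group receiving wild-type CD45.2 cells, ideally from littermates, plus the same competitors. Match hosts, sex, dose and harvest day. For each mouse, divide the final CD8+ CD45.2/CD45.1 ratio by the injected ratio and take log2. Consider redesigning only if the repaired group averages clearly below that wild-type group.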